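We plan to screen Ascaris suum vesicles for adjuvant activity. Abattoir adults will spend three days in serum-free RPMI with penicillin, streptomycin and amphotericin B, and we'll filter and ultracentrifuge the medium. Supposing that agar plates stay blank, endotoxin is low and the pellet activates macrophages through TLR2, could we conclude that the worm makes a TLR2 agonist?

You would be excluding all bacteria with tests that each require one trait, and whatever lacks that trait gets scored as absent. Geneticists meet this when unexpected splicing removes a primer's binding site, and a transcript that is present yields no product.

Your tests require growth on routine agar or lipopolysaccharide. Mycoplasma generally escapes both. It can also survive your drugs, pass the filter, pellet with vesicles and stimulate TLR2, so your agonist could be bacterial.

Add ciprofloxacin at 10 µg/mL to the washes and 5 µg/mL throughout culture. Test each day's harvest by mycoplasma PCR as well as plating, and screen only vesicles from harvests that pass both.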